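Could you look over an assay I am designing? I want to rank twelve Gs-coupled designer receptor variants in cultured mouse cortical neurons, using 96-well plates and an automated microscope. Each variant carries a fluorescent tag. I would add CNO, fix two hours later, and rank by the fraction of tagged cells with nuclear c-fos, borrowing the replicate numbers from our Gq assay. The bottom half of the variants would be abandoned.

Test the readout before you rank anything, or you could abandon your best receptor. In AgRP neurons in mice, a Gs-DREADD that drives days of feeding gives no detectable c-fos increase two hours after CNO. It does increase phosphorylated CREB (pCREB), while a Gq-DREADD shows the converse pattern. Whether cortical cultures act similarly is something your first plate should tell you.

Take a Gs receptor you know to be functional and compare CNO with vehicle in about three independent cultures. Stain parallel wells for pCREB and c-fos. Include tag-only cells given CNO and a known positive for each antibody. Keep medium changes identical, and sample a few earlier times as well, since two hours may not suit a dish.

Score the percentage of tagged cells that are positive, averaging wells within each culture. Choose replicate numbers from this pilot's variation and the smallest difference between variants that matters to you, leaving the Gq figures aside.

Build the screen around pCREB if it separates CNO from vehicle cleanly. Let c-fos into the ranking only if it passes that same test, and discard no variant simply for lacking it.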